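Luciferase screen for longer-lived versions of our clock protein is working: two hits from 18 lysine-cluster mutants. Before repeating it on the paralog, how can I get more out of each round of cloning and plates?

The biggest saving is to let your two hits design the paralog screen, and to combine mutations early.

1. Align the proteins and compare their AlphaFold models. Start with wild type, the two equivalent clusters, their combination and a lysine-free version. Include nearby lysines in disordered regions, where exact positions are poorly conserved.
2. Order synthetic fragments with shared Golden Gate junctions, so later combinations need no new mutagenesis. Verify by whole-plasmid sequencing.
3. Express a second luciferase from the same transcript to correct for transfection. Use the ratio for triage, then measure half-life on the best variants.
4. Read whole decay curves from the same wells, using a live-cell substrate and about 100 µg/mL cycloheximide, every 10 to 15 minutes for six to eight hours. Three wells per construct on separate days tell you more than extra replicates on one plate.
5. Put wild type, your best hit and luciferase alone on every plate. The last shows the longest half-life you can resolve.

If the transferred clusters do nothing but the lysine-free version is stable, restore groups of lysines to it, which exposes redundant sites. If that version is unstable too, try degron or phosphosite mutants, and single substitutions at any known ubiquitination sites. Replacing many lysines in a folded domain can sometimes hide a stabilizing change, so be wary of negatives that start dimmer than wild type.

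Use spare wells to combine and split your original hits, and check finalists in a circadian reporter assay, since a longer-lived protein may be less active.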